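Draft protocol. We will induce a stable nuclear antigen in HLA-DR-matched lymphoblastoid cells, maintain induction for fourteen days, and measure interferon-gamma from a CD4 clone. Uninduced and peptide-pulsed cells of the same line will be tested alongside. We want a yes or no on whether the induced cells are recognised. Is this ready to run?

Comments. The obvious worry, that the clone might react to the line itself, is covered by the uninduced wells.

Starting a supply from nothing does build a waiting period into what follows. Class II presentation of such antigens lags induction by days, which is why replenishment rates are better measured by acid stripping and reculture. That lag may well occur here, but it misleads only if you sample early or interpret the timing. You want a yes or no after two weeks, so proceed.

1. Keep the culture induced for fourteen days.
2. Plate 100,000 targets with 2,000 T cells per well, including both controls.
3. Measure interferon-gamma after 18 hours and compare induced with uninduced wells.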